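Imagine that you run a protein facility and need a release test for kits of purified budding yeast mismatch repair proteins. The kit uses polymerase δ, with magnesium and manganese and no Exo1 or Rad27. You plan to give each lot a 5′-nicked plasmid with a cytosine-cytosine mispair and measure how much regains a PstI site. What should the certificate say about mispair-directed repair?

Most people would leave out Msh2-Msh6, call that the blank, and subtract it. But polymerase δ can start at the nick, displace the strand ahead and restore the site without any mispair recognition. Yeast Msh2-Msh6 holds that displacement back. Take it away, and your blank can exceed the true background, so subtracting it could make you reject a good lot.

Instead, set up a tube with Msh2-Msh6(F337A). This protein binds mispairs poorly but still restrains displacement, so comparing it with wild type tells you whether your signal depends on recognition.

You also want a tube missing nothing but polymerase, because PstI can break unrepaired DNA that has a nick close to the mispair. Your substrate is less susceptible than one with an extra thymine, so keep it, but it can still be cut weakly. Leave every nicking component in that tube, or it may look falsely clean.

So put three raw percentages on the certificate, for the complete, F337A and polymerase-free reactions, and release lots whose complete reaction stands clearly above both controls.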